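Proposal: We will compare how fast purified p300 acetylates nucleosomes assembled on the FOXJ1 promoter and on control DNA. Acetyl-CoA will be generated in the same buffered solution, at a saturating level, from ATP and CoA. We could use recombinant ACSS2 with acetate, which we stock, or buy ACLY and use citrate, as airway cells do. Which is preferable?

Review: Exchanging one source of a metabolite for another can mislead in living cells, probably because each source feeds its own pool. In airway basal cells deficient in citrate export, ACSS2 with acetate worsens ciliated differentiation despite raising total acetyl-CoA, while citrate admitted by a transporter partly rescues it.

That needs cellular organisation to keep the supplies apart, or else a cell for excess ACSS2 to harm. Your reaction has neither. Both enzymes release the same molecule into one mixed solution, and p300 is saturated with it.

Use the ACSS2 and acetate you already have. Prepare one master mix, divide it between the two kinds of nucleosome, and compare initial rates. There is no need for a parallel ACLY reaction.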